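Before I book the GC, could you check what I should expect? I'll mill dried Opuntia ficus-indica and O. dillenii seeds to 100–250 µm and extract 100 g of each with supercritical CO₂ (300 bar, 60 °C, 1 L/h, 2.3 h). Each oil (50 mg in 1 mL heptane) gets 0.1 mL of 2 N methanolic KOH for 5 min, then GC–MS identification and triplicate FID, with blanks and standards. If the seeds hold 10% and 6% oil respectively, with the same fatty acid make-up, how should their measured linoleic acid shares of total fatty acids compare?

The linoleic acid shares should come out essentially the same, within a percentage point or two as a rough expectation. Oil content affects how much you collect, at most about 10 g versus 6 g. You then take 50 mg of each and express linoleate as a share of the total methyl esters, so the yield drops out.

The thing I'd think through is whether the CO₂ could select for certain fatty acids. It does dissolve free fatty acids and smaller triglycerides more readily, and your run may not recover the same fraction of oil from both batches. To open a real gap, though, the early and late portions of the extract would have to differ substantially in linoleate. These oils are mostly triglycerides of C16 and C18 acids, with similar sizes and solubilities, and linoleate is spread across most of those molecules. There is little for the CO₂ to separate at 300 bar, and both samples experience the same slight preference. A couple of hours at 60 °C with very little oxygen shouldn't destroy appreciable linoleate either.

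The methanolic KOH will convert both oils' triglycerides alike, and the FID response is the same for both. So go ahead and book the GC, expecting more oil from O. ficus-indica but closely matching profiles, with linoleate the largest peak in each.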